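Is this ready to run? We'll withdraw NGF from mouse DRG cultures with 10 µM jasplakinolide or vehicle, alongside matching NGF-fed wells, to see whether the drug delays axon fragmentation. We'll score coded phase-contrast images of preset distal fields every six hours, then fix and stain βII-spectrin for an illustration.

A treatment that can remove a stain always makes me check how the objects are being found. If recognition requires that stain, affected objects are either overlooked or mistaken for missing. With spectrin, this drug preserves periodicity in most regions but leaves gaps in continuous axons, whereas early NGF withdrawal causes disorder without gaps. Studies of the lattice thus need separate coverage and periodicity measurements.

Your score has no such dependence. The fields are fixed beforehand, and phase contrast shows an axon whether or not it contains spectrin. The stain contributes nothing to the count. Run it as written, apply one fragmentation criterion throughout, and compare the time courses across independent cultures.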